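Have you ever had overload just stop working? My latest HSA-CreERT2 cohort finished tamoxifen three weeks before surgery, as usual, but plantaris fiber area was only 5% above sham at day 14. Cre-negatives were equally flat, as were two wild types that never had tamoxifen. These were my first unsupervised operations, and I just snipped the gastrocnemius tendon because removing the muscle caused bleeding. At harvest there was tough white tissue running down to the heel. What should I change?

Your gastrocnemius almost certainly reattached. The tough white tissue is scar bridging the cut tendon to the heel, a well-known problem with simple tenotomy that takes the extra load back off the plantaris. If you left the soleus intact, it was sharing the load too. Flat growth in untreated wild types points away from Cre and tamoxifen.

Go back to removing muscle. Identify and protect the plantaris tendon, cut the gastrocnemius and soleus tendons near the heel, then lift those muscles away by blunt dissection. Remove the soleus and roughly the distal half of both gastrocnemius heads, or match whatever your lab removed in the successful cohorts. Stay clear of the back of the knee, where you risk the larger vessels and the plantaris nerve and blood supply.

For bleeding, clamp the gastrocnemius with a fine hemostat for about 30 seconds or tie it with 6-0 suture, then cut just distal to that. A minute of steady pressure with a sterile swab stops most oozing. Use gelatin sponge or brief cautery for persistent spots, keeping heat away from the plantaris. If bleeding still defeats you, excising several millimeters of both tendons and suturing the stumps back on themselves is gentler, though growth may be smaller and you'll need controls done the same way.

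Before risking more knockouts, practice on cadavers, then have your trainer watch you operate on three or four wild types. At day 14, check that nothing has bridged the gap and weigh the plantaris. Expect it to be roughly 50% or more above sham, with a smaller gain in fiber area. Earlier weights mislead because of swelling. If growth is still flat without reattachment, check pain control and gait, since a mouse that guards the leg won't load it.

Treat this cohort as a failed overload that says nothing about your gene's role in growth. Its sham muscles are still useful for confirming deletion and baseline fiber size.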